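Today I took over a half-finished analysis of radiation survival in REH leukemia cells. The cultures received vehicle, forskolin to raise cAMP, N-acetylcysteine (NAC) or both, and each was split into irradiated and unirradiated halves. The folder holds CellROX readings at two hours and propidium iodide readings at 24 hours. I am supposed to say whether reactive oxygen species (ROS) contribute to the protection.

NAC becomes lethal to these cells alongside particular cAMP analogs, namely 8-CPT-cAMP and its EPAC-selective relative, and that killing mimics lost protection. Our agonist is forskolin, which does not share the interaction, so I can analyze the NAC data normally.

After the routine look at the unirradiated combination, I will compute killing as 1 − (irradiated viability / matched unirradiated viability), then compare how far forskolin reduces it with and without NAC. If NAC lowers both ROS and protection, I will report support for a ROS contribution, pending confirmation with another compatible scavenger.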